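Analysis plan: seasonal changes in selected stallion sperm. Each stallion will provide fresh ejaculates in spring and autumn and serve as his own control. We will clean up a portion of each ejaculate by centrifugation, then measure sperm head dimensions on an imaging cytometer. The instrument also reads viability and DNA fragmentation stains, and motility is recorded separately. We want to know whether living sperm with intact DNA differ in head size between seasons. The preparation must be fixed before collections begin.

The comparison requires a fraction that excludes damaged cells. Collecting everything between 20% and 40% iodixanol would not provide one, because dead and DNA-fragmented sperm float on 40% along with intact sperm. A seasonal change in their share could then be mistaken for a change in healthy cells. The populations divide at about 30% (1.163 g/ml), so we will load at that density and use 40% only as a cushion.

1. We will mix 60% iodixanol stock with isotonic buffer at 2:1 for the 40% solution and 1:2 for the 20% solution.
2. Gel-free semen will be diluted 1:1 with warm extender, and an aliquot kept as the baseline. Mixing the suspension 1:1 with stock will bring it to 30%.
3. Each 15 ml tube will receive 2 ml of 40%, then 2 ml of semen mixture, then 2 ml of 20%.
4. Tubes will spin at 1,000 × g for 20 minutes at room temperature.
5. The surface band will be removed first. It is mostly malformed sperm, so its low fragmentation does not qualify it for inclusion.
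6. The 20%/30% interface will be collected for imaging, without disturbing the band on the cushion.

Before the first season, we will measure fragmentation, viability, motility and morphology in the baseline and all three bands of a practice ejaculate. Damage should concentrate in the lowest band. This check is necessary because the densities rest on limited evidence from one laboratory.

For every preparation, recovery will be calculated as band volume times sperm concentration, divided by total sperm loaded. We expect roughly half, and considerably less from badly fragmented samples. The primary outcome will be the within-stallion seasonal difference in middle-band head size. Recovery and remaining fragmentation will be reported beside it, and conclusions will apply only to the selected fraction.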